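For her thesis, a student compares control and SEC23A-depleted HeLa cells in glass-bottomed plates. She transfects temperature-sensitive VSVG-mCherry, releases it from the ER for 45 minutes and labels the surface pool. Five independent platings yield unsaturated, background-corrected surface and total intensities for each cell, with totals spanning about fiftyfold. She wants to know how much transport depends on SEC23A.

1. Should she exclude the brightest cells?

No. SEC23B probably compensates at modest loads, so heavily loaded cells reveal the defect best.

2. What should she calculate?

Within each plating, she should sort cells into low, medium and high mCherry classes with shared boundaries, taking the control's top fifth as high. Using surface/total ratios, each class's percentage inhibition is 100 × (1 − depleted median / control median). No cutoff is established, so she should check that shifting it preserves her conclusion.

3. May she average the classes?

No, because that dilutes the defect. She should report each, naming high as primary beforehand.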